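Tobacco cell extract can make a fluorescent reporter that requires the unnatural amino acid azido-phenylalanine, even without the engineered enzyme meant to load it onto transfer RNA. The extract's own enzymes probably do the loading, so a dead enzyme preparation can seem to work.

Some rhinoceros stem cells become germ-cell precursors most readily when a second dose of the growth factor BMP4 is omitted, possibly because the previous culture stage provided enough. In each system, an omission costs less than expected, apparently because the need is met elsewhere.

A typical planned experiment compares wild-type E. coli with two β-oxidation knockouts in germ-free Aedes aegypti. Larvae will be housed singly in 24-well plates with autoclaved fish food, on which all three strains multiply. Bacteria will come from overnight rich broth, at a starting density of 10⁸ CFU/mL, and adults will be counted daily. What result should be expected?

Here too, one route of supply is removed while another stays open, and losing the first may then go unnoticed. Like the stem cells' earlier stage, the overnight broth provisions the system before the test begins. Larvae eat the inoculum, and its nutrients probably stand in for the deleted pathway. Expect the knockouts to resemble wild type, even though such mutants, started low, can leave a third to a half of larvae short of adulthood. The evidence covers only this pathway. To expose a hidden defect:

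1. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with bacteria-free controls.
2. Test every strain at the lowest reliable dose, 10³ by default, on equal rations.
3. Count CFU in water and washed larvae to check growth and colonization.
4. Include 10⁸ CFU/mL to test for rescue.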